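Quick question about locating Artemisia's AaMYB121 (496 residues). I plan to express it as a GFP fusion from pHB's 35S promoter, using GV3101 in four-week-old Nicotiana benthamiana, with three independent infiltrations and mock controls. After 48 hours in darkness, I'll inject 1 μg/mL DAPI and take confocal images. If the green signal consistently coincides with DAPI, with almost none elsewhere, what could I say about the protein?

GFP shows where the fusion accumulates, and DAPI marks nuclear DNA. In these leaf epidermal cells, the vacuole presses the cytoplasm into a thin layer, so a cytoplasmic protein traces the jigsaw outline of the cell and the strands crossing it. A nuclear protein gives a compact spot that overlaps DAPI. Those patterns are easy to distinguish by confocal imaging, and your mocks show how much green comes from the leaf itself.

Could the tag be putting the protein there? Free GFP does enter nuclei, because at about 27 kDa it diffuses through nuclear pores. But it has no nuclear targeting signal and diffuses out again, so it lights up the cytoplasm as well. To explain your result, GFP would have to be actively imported or retained, and ordinary GFP is neither. A tag cleaved from the fusion would likewise give visible cell outlines, whereas you would be seeing almost nothing outside nuclei.

Size points the same way. Your 496 residues come to roughly 55 kDa, making the fusion roughly 82 kDa, which is too large for efficient passive entry. Near-exclusive nuclear accumulation therefore points to targeting supplied by AaMYB121, through its own import signal or a partner that it binds. The tag doesn't account for it.

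With that pattern in all three infiltrations, you can say that AaMYB121–GFP localises to the nucleus in N. benthamiana leaf cells. That is good evidence that AaMYB121 is a nuclear protein, as expected for a MYB transcription factor.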